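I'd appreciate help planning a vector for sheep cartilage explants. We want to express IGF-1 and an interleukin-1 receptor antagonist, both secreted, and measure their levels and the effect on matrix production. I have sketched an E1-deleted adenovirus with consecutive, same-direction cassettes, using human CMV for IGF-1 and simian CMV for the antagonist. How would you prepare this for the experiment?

Your proteins are secreted, so cells needn't all receive both genes. Grow two single-cassette vectors and titrate their ratio on explants, measuring both products.

Your sketch risks losing IGF-1. In ChAd63 grown in HEK293 cells, that promoter pairing can lose nearly all of the intervening gene within three passages, so your backbone would need checking. Should you need one vector, try CMV with EF1α first. Digest working-stock DNA alongside its parental plasmid, releasing IGF-1, and proceed only if the patterns match.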